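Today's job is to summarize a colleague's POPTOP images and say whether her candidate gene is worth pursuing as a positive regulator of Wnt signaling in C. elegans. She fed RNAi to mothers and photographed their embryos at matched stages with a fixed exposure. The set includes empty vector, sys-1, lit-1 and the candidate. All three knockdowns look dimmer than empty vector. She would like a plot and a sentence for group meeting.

I would distrust the direction in the L4 somatic gonad, where POPTOP can rise with nuclear POP-1 and losing the activator LIT-1 brightens it. These are embryos, though, and her lit-1 control dims as an activator knockdown should. The usual reading applies.

I'll subtract background, divide by the matched empty-vector mean and plot each embryo. Since results vary between labs, I'll confirm the lit-1 decrease in those numbers. If the candidate's drop exceeds control variation, I'll describe it as a likely positive regulator that deserves follow-up.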